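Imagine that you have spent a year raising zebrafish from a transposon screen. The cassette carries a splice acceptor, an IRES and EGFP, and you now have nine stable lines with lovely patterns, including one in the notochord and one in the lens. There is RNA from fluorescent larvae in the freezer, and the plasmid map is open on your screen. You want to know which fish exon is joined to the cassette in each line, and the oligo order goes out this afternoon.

Place every cassette primer within the EGFP coding sequence. Any message that makes a fish green must contain that sequence, and you cannot say the same for anything upstream of it.

You will be tempted to prime just behind the acceptor, sparing reverse transcriptase the folded IRES. But suppose the spliceosome prefers a cryptic acceptor a few bases before EGFP. Your primer sites leave with the intron, and the fish can still glow. You get an empty lane or, worse, a band from a rare isoform that seems to vindicate your map. Prediction software may not warn you, because the two acceptors can score alike.

So here is your 5' RACE. Counting from the start codon, put the antisense reverse transcription primer at 200–300, the outer PCR primer at 120–180, and the inner one at 50–100. Avoid stretches shared with any other fluorescent marker in the fish. Make the cDNA, add your tail or adapter, and run the nested reactions. Then sequence the products, including those that look too small to contain an IRES. They may be your answer.

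Now read backward from EGFP, and mark where the plasmid match ends. Remove the cassette bases and align what remains to the genome. You should find a splice donor on the fish side, and an AG just before the junction on the plasmid map. Don't reject a hit tens of kilobases ahead of a coding region, since it may be an unannotated untranslated exon. Use genomic flanking PCR to show that the insertion sits downstream in the correct orientation.

Finally, compare acceptors among your nine lines. Wherever the IRES is missing, translation may depend on the host reading frame.

This primer layout is inferred from sequencing one construct in a mosquito, so your fish may differ. If your products show that the upstream region survives, you may prime there next time.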